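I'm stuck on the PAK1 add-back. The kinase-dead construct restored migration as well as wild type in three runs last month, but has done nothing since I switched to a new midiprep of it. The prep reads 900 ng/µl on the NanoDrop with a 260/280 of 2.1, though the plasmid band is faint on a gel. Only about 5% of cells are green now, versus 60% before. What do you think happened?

Your new midiprep is probably mostly RNA, so you're transfecting far less plasmid than you think. Pure DNA has a 260/280 near 1.8, and 2.1 with a faint band fits RNA carryover. With only 5% of cells green, you wouldn't see a rescue, so this doesn't overturn last month's result.

1. RNA carryover usually comes from old or missing RNase A, or an overloaded column. A Qubit dsDNA reading far below 900 ng/µl would confirm the shortfall, and you may see a low molecular weight smear on the gel. Prepare it again with fresh RNase A at 100 µg/ml in the resuspension buffer and no more than the recommended culture volume.
2. Endotoxin may be contributing, especially if the cells look unhealthy. An endotoxin-free kit covers this.
3. A rearranged plasmid is less likely, but would show on a diagnostic digest. If so, retransform from the original stock.

Transfect the replacement alongside wild type and any remaining old prep, dosing by Qubit, and wait for about 60% green before assaying migration. If wild type has dropped too, try fresh reagent and a new vial of cells.

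Save a little of the old prep for whole-plasmid sequencing alongside the new one. Full rescue by kinase-dead PAK1 is an interesting claim, and you'll want proof that last month's tube held the mutant.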